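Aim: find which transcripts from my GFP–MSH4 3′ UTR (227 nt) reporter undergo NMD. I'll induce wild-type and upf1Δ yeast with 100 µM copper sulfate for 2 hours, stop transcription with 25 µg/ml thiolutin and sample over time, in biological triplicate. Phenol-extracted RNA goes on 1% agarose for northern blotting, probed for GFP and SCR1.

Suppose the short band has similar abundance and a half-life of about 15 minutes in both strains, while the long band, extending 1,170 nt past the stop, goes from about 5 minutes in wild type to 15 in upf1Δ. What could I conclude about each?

Your two bands should be roughly 1 and 2 kb, easily separated on 1% agarose, although ends differing by tens of nucleotides will merge within the short band. Could that hide an NMD target? A species stabilised threefold that made up 30% of the wild-type band would raise its total abundance by about 60% in upf1Δ, and would add a fast early decay phase in wild type. Similar abundance and decay argue against that. A component of roughly 10% could hide, but would not change the reading for the bulk.

Thiolutin can act with a lag and can slow decay itself. However, the 5-minute half-life shows that shut-off is reasonably prompt and that rapid decay still operates, so the shared 15 minutes is unlikely to be a limit masking NMD. Two hours of induction is about eight of the longer half-lives, ample for RNA levels to approach steady state.

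You can conclude that the long transcript is an NMD substrate, stabilised about threefold by loss of Upf1, while the short transcript population largely escapes NMD. This fits a long 3′ UTR conferring sensitivity, though it does not separate length from sequence. Treat the absolute half-lives as approximate values under thiolutin.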